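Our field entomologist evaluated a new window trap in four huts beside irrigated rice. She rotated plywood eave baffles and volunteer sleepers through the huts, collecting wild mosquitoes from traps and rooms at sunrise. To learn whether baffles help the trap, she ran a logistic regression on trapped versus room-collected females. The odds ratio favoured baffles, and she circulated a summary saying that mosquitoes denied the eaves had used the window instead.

Her regression cannot show where those mosquitoes went. For pooled counts, the odds ratio is the trap's baffled-to-open ratio divided by the room's. Halving the room count therefore has the same effect as doubling the trap catch, and baffles might lower the room count by obstructing entry.

I would ask her to tabulate trap, room and combined counts per hut-night, with anophelines and culicines separate because they may respond differently. She should then estimate each count's ratio and interval, accounting for hut, volunteer and date.

Her explanation is tenable if the trap count increased and the combined count did not fall. If the trap count stalled or dropped while rooms held fewer, the summary should attribute the effect to the room count and say that better capture was not shown. A reduced combined count would hint at obstructed entry without proving it, and wide intervals would not rule out some gain.

Experience at other sites is inconsistent, so she should verify the pattern in her own data before recirculating anything.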